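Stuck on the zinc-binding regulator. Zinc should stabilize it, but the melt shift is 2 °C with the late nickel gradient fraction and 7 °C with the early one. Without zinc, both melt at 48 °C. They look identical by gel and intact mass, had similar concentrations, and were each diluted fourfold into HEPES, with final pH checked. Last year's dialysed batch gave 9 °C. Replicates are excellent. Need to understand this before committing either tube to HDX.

The likeliest cause is imidazole carried over from the gradient. The late fraction contains more, and a fourfold dilution of, say, 250 mM still leaves over 60 mM. Imidazole binds zinc and lowers the free concentration available to your protein. That would explain the identical apo melts, the smaller shift in the late fraction and the largest shift after dialysis. Neither a gel nor intact mass would reveal it.

The quickest test is one melt plate. Estimate each fraction's imidazole from the gradient trace, then supplement the early fraction to match the late one, using a pH-adjusted stock. Alongside it, run both fractions after desalting into the same buffer, all with and without zinc. If imidazole is responsible, the spiked sample should fall towards a 2 °C shift, and the desalted samples should converge, probably near 9 °C.

If they still differ, suspect leached nickel interfering with zinc binding, although the matching apo melts make this less likely. Treat with 1 mM EDTA, then desalt thoroughly, because leftover EDTA will take up your zinc. Try a small aliquot first if the protein also has a structural zinc site. If cysteines coordinate the metal, also try 0.5 mM TCEP, since a disulfide changes the mass by only 2 Da and is easily missed. Should neither help, check metal content by ICP-MS and oligomeric state by size exclusion.

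I wouldn't commit either tube as it stands, since even the early one is probably short of free zinc. Exchange both into something like 20 mM HEPES and 150 mM NaCl at your usual pH, or repeat last year's dialysis, and pool them once the shifts agree. Then titrate zinc and choose the lowest concentration giving nearly the full shift without precipitation. Include zinc in the D2O buffer for the bound state too, so that occupancy holds when you dilute for labeling.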